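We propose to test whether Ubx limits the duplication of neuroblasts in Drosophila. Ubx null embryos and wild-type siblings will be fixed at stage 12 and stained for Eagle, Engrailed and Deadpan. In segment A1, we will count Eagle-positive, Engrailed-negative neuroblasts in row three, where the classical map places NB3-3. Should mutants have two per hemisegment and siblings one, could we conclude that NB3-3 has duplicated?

Reviewer's comment: The proposal assumes that a marker combination keeps a single owner in an altered tissue. When conditions change, other populations can meet the same definition and swell the apparent numbers of the intended one. In advanced cancer, for example, some tumour cells in blood carry the white-cell marker CD45, probably acquired from vesicles, and are mistaken for white cells.

Losing Ubx gives A1 thoracic features, including a different neuroblast that passes your test. You would report a duplication where a normally thoracic cell had appeared.

Wild-type thoracic hemisegments have five Eagle-positive neuroblasts at stage 12, and abdominal ones four. The extra cell, provisionally NB3-4, also forms in A1 without Ubx. It is Msh-positive and lies where NB3-3 is expected. Please add Msh, and score NB3-3 as its Msh-negative lateral neighbour, using wild-type thorax as the reference. Expect one cell of each kind. A claim of duplication would need two Msh-negative cells, preferably confirmed with Ems.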